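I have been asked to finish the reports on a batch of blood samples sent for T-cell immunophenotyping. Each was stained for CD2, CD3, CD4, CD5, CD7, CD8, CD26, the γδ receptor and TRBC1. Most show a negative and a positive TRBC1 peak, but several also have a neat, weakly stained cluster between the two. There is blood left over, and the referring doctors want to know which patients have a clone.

Those clusters look clonal, but I cannot sign them out that way. TRBC1 used alone commonly produces spurious dim subsets, among both CD4+ and CD8+ cells, even in people without T-cell malignancy. If I select cells for being dim, their uniformity only reflects my gate.

I will exclude γδ cells and define each suspect population by the other markers. Then I need TRBC1 and TRBC2 in one tube, with at least 200 gated events, plotted against each other. A TRBC2-positive to TRBC1-positive ratio below 0.18 or above 5.7 indicates restriction, provided background T-cells separate cleanly and our controls support those limits. If surface CD3 or TRBC remains weak or absent, I will repeat with cytoplasmic staining.

Meanwhile, each affected report will give the subset's percentage of lymphocytes and call it possibly artefactual and indeterminate for clonality. Even "T-cell clone of uncertain significance" claims too much, although I have not excluded a clone either. If we cannot obtain TRBC2, I will suggest Vβ analysis or TCR gene rearrangement testing where clinically warranted.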